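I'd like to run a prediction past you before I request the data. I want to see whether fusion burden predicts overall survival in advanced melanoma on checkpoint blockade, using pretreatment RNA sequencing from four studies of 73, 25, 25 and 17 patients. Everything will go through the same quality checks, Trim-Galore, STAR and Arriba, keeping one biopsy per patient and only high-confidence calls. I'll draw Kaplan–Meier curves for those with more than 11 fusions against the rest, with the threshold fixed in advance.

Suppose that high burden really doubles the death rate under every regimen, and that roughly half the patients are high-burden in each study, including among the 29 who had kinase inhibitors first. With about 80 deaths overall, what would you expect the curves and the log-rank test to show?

A tumour previously exposed to kinase inhibitors has been through drug selection, and its host may begin checkpoint blockade with a worse outlook. For that history, or study membership, to create a false fusion effect, poor-prognosis patients would have to be concentrated in the high-burden group. Here about half are high-burden in every study and among the 29 pretreated patients, so that imbalance is absent. Mixing different baseline risks may dilute the pooled hazard ratio, but probably only slightly.

After biopsy, the tissue experiences ischaemia, preservation and storage. Its genomic rearrangements remain fixed, but its RNA degrades, so some fusions may be missed and patients near the threshold misclassified. Erasing a twofold effect would require extensive misclassification, which is unlikely given common quality checks and similar high-burden proportions across studies.

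The remaining question is statistical precision. With 80 deaths and roughly equal groups, the standard error of the log hazard ratio is about 2/√80, or 0.22. A true log hazard ratio of 0.69 then gives an expected z of about 3.1.

The curves should therefore separate progressively, with the group above 11 fusions lower, at roughly 25% survival when the other group reaches 50%. Its median survival would be about half as long if hazards are fairly constant. Expect a hazard ratio near 2, with a 95% interval of roughly 1.3 to 3.1, and a log-rank p-value around 0.002, although that will vary widely by chance. Power is roughly 85%, so a significant pooled result is likely even if the small studies are individually inconclusive. Stratifying by study is a sensible addition and should give much the same answer.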